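A yeast biochemist would naturally assume that removing GFP's lysines merely prevents its tagging for destruction, letting chains stalled on ribosomes aggregate. Yet lysine-free GFP accumulates poorly, possibly through misfolding, and plain extracts show no aggregates.

Likewise, the S94A mutation is meant to separate the gene regulator YAP from its partner TEAD. It also weakens association with another partner, SRF, so mammary responses can seem to need TEAD when they don't.

Both alterations do more than intended, hiding an effect in one case and misassigning it in the other.

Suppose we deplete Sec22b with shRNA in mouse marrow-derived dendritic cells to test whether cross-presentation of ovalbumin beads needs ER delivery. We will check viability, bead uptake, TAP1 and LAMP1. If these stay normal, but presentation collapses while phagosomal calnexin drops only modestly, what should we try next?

We too are treating one intervention as one lesion, though shared machinery can fail in several places.

| Tool | Intended loss | Additional loss |
|---|---|---|
| Lysine removal | Tagging | Reporter abundance |
| S94A | TEAD binding | SRF association |
| Sec22b shRNA | ER delivery | Storage endosomes |

As with YAP, the risk is giving the intended loss too much credit. This knockdown can nearly eliminate endosomes carrying the peptide-trimming enzyme IRAP and syntaxin 6, leaving ER and lysosome markers normal. IRAP loss alone accelerates phagosome maturation and impairs cross-presentation, although its contribution here is unproven.

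Stain both markers with Sec22b, collect unsaturated stacks of at least ten planes at identical settings in knockdown and control cells, and plot each against residual Sec22b per cell. If they fall together, measure phagosome maturation before blaming ER delivery.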